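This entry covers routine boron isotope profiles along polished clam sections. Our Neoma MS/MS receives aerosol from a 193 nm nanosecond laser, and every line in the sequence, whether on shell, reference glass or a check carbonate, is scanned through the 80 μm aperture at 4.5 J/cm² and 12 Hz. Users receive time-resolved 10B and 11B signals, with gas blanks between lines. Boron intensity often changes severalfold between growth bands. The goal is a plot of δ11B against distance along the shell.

Glass can calibrate a carbonate as long as both undergo the same instrumental fractionation. On this spectrometer, that condition can break when the shell is ablated with a broader beam than the glass, which drives δ11B up rather than down as on older machines. These profiles use one aperture and one set of conditions throughout, so no such offset arises. Process them by normal bracketing.

1. Subtract the adjacent gas blank from each isotope signal. Background has the greatest influence in bands with little boron.

2. Trim the beginning and end of each line, and exclude cracks and resin. Those intervals do not represent steady ablation of shell.

3. Divide the line into segments and calculate 11B/10B for each. Lengthen segments where the signal is weak, because those ratios are noisier. Changing intensity between bands is expected and needs no beam-size adjustment.

4. Interpolate between the preceding and following glass ratios to the time of each segment. This accounts for drift.

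5. Calculate δ11B = (segment ratio/interpolated glass ratio) × (1000 + accepted glass δ11B) − 1000. The division removes shared fractionation, and the accepted value places the result on the international scale.

6. Treat the check carbonates identically and subtract their accepted values. They should cover the textures and B/Ca range of the shells, so that they test accuracy where it matters. Accept the run if the offsets fall within combined uncertainty and are unrelated to signal or B/Ca.

7. Multiply elapsed time by scan speed to obtain distance, and plot the values with their uncertainties. Record the laser settings alongside them so that readers can see how the calibration was made.

8. Have the skimmer cone cleaned before the next session, because accumulated deposits can shift the ratios.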